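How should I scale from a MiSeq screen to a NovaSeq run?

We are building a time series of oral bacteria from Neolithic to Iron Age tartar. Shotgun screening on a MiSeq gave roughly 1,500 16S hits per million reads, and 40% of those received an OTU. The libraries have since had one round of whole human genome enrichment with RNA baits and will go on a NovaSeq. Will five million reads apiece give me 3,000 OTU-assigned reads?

The usual calculation multiplies screening yield by depth, but that assumes the assignment rate survives enrichment. Whole human genome capture can cut it by about half in calculus, and changing sequencers will not undo a change in the library. You may see no warning, because 16S hits can remain just as frequent, with human DNA under 1% and longer human fragments.

Use assigned reads = N × p × r. Here N is the enriched library's 16S count, p is the shotgun assignment rate, and r is the enriched rate divided by the shotgun rate. Starting with r = 0.5, five million reads gives 7,500 × 0.4 × 0.5 = 1,500. Plan on ten million apiece.

That factor rests on limited evidence from one protocol. Measure yours by running several libraries, with and without enrichment, on the same instrument and pipeline. Check duplication before buying the extra depth, since capture can raise it sharply.

Then rarefy the pairs to equal assigned counts. Phylum proportions should be similar, but trends at finer ranks need their own validation.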